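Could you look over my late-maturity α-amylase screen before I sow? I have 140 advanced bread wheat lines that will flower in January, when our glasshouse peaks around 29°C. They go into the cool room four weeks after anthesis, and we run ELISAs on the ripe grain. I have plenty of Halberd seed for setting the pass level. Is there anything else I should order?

Order Hartog, Janz, and tall and semi-dwarf susceptibles. Halberd's 7B (LMA-1) resistance can fail after summer shocks, raising your limit enough to admit susceptible lines. Although heat alone dampens expression in semi-dwarfs, heat before cooling can boost it and rearrange rankings.

Replicate all controls, cooled and uncooled. In every run, confirm that Hartog and Janz stay down while cooled susceptibles read clearly higher, or else repeat. Place the limit three standard deviations above the cooled Hartog and Janz mean, using log optical densities. Reports conflict, so check whether your Halberd actually climbs.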